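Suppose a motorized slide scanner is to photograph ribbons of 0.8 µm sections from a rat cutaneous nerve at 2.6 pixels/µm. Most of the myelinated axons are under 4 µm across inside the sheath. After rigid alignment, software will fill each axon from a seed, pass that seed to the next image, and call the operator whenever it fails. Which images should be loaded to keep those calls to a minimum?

Following N axons over length L at spacing s takes N × L/s steps. If a fraction p of the steps fail, then calls = N × (L/s) × p.

Doubling s therefore pays only if p less than doubles. In this material p is about 1/20 at 0.8 µm, and it grows faster than the spacing does. Total calls end up about a third higher at 1.6 µm and nearly half higher at 2.4 µm, despite the shorter stack. Load every section, and allow for roughly N × L/16 calls, with L in micrometres.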